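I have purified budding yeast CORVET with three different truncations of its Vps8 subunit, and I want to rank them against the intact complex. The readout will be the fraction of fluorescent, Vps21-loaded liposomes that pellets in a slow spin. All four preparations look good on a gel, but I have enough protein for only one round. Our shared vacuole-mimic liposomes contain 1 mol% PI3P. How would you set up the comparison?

The natural first move is to use the shared liposomes, but even intact CORVET may barely tether them, leaving nothing to rank. It needs about 10 mol% PI3P. Make a fresh batch, taking the increase out of PC: in mol%, 10 long-chain PI3P, 37.6 PC, 18 PE, 18 soy PI, 4.4 PS, 2 PA, 8 ergosterol, 1 diacylglycerol and 1 fluorescent PE. Use dilinoleoyl PC, PE, PS and PA. Omit nothing, because plain PC/PE fails even with high PI3P. The evidence is limited, so confirm that intact CORVET tethers before committing your truncations.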